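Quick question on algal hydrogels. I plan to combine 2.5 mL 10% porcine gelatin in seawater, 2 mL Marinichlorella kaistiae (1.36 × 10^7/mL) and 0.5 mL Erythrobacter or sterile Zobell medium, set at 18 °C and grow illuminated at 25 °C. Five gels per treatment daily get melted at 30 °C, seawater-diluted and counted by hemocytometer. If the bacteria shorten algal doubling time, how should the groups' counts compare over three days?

Let's follow the algae. We put 2.72 × 10^7 cells into 5 mL, so both groups start at about 5.4 × 10^6/mL in 5% gelatin. Daughters stay near their parents, and melting the whole gel recovers them together.

Could we lose them there? Brief warming to 30 °C and dilution in seawater should not rupture walled marine algae. That temperature is near gelatin's melting point, so we check that no lumps remain and use warm diluent. Equal fractional losses cancel between groups. To hide a twofold difference, we would have to lose an extra half from one treatment, which is unlikely after complete melting.

In the chamber, clustered daughters could be undercounted, particularly if bacteria encourage clumping. We would see clumps extensive enough to matter, and can disperse them by pipetting. The bacteria themselves are too small to mistake for algae.

So we expect equal starting counts, then increasingly higher counts with Erythrobacter, perhaps with little separation on day one. For illustration, doubling times of 24 versus 36 hours would give roughly 4.4 versus 2.2 × 10^7/mL on day three. We compare slopes of log counts during exponential growth, since light or nutrient limitation may narrow the gap later.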